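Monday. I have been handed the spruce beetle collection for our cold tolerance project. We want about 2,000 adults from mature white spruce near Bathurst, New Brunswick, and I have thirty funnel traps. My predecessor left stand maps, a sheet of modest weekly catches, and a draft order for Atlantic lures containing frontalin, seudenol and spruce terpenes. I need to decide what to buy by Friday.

These are eastern beetles, and that order centres on frontalin. Despite its name, the Atlantic lure poorly matches what they produce. I should build from their emissions, which means MCOL, seudenol and spruce terpenes, leaving frontalin out. I can expect severalfold more beetles, perhaps up to tenfold, though the evidence is thin. I'll check using ten randomized blocks of three traps with identical terpenes: Atlantic, the local blend, and that blend plus frontalin. The last two will tell me whether omitting frontalin itself helps.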